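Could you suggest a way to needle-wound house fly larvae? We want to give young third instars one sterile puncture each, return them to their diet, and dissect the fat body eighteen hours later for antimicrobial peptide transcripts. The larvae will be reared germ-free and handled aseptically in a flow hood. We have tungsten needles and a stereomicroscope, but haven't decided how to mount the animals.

Stray infection would be most people's concern, but your rearing and handling already address it.

Think instead about making a hole in an animal that keeps its shape by internal pressure. Whatever lies near the hole may be forced out. Early third instar Drosophila punctured in PBS regularly expel gut and fat body, even with fine needles. I suspect that your maggots could too, costing you both survivors and the tissue you want.

In Drosophila, puncturing under mineral oil keeps the organs in. That is unexplained bench experience, so test it on your species. Adapt the method by placing oil on about eight layers of parafilm, increasing the usual 50 µL until the larva is covered. Puncture the side of the rear abdomen, then leave wounded larvae and controls in oil on ice for ten minutes before feeding. Run a PBS group alongside, count protrusions after chilling and survivors next day, and adopt oil if it gives more intact animals.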